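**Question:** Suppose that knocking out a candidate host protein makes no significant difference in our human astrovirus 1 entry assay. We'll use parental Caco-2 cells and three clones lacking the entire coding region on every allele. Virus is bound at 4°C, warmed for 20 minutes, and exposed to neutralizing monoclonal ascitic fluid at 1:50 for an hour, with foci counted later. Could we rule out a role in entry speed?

**Best answer:** Residual protein is the usual objection to a negative knockout, but complete deletion removes it.

Consider instead that you are comparing rates from one early snapshot. Slowing is only visible once the control has made measurable progress, and progress here means surviving a particular reagent, which need not track physical uptake. If your parental cells yield only a handful of antibody-resistant foci at 20 minutes, a slower clone could be statistically indistinguishable. You might dismiss a real entry factor.

Monoclonal half-escape in this system takes about 62 minutes, longer than the 43 or so for genome release, even though uptake must come first. With polyclonal serum it is nearer 120. The antibody may obstruct entry midway, although that remains a conjecture.

Your negative result would therefore be inconclusive. Hold the antibody conditions constant and sample parental cells at 0, 30, 60, 120, 180 and 240 minutes. The monoclonal should leave essentially nothing at zero; otherwise suspect weak neutralization or premature warming. Locate half-escape, then test every clone there, expressing counts as a fraction of that clone's antibody-free wells. Slower entry should lower the fraction.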